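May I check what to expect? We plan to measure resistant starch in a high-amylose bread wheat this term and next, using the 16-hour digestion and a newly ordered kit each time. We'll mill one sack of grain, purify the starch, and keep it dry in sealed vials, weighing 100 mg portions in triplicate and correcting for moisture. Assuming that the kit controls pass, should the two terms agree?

A fresh kit may bring a different batch of tissue-derived enzyme, and such batches can differ beyond their stated activity. Kidney fucosidase, for example, can mislead sugar analysts, probably through traces of another enzyme that vary between preparations.

The counterpart here is pancreatic α-amylase. With wheat wholemeal, one lot can give double the reading of another despite steady kit controls, and by a factor that changes from flour to flour. But that appears to require the rest of the flour, which may hinder digestion by some lots.

You will have removed that material before weighing anything. Purified wheat starch reads essentially the same even with lots that disagree on wholemeal, although the evidence is limited. Expect agreement within normal assay variation. Use each kit with its ordinary controls, compare the terms directly, and report the values as those of purified starch.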